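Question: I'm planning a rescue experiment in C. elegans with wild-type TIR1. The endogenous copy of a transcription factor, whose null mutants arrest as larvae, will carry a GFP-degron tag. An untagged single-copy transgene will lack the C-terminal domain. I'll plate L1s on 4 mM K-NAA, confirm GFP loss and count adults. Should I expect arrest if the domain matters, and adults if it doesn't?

Best answer: You would be reading survival as proof of rescue, which assumes that your chosen way of removing the original protein would otherwise stop growth. Induced depletion needn't reproduce a genetic deletion, and different inducers can leave different phenotypes while looking equally successful under the microscope.

If K-NAA lets this strain mature anyway, you'll get adults whether or not the shortened protein works. The transgene would receive the credit, and an essential domain could be written off.

Some targets do arrest on IAA while giving no arrest on K-NAA. Disappearing GFP doesn't distinguish those cases, and the reason hasn't been established. Nor is IAA always the harsher of the two, so you need to try each.

Put the degron strain, with and without the transgene, on separate plates of 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. Include a full-length rescue and the TIR1-only parent. Stage at least 100 animals per condition daily until day four, and look at adult gonads. Rescue of arrest is interpretable only on an auxin that arrests the strain without the transgene. Before reporting no detectable need for the domain, require the truncated version to support normal development, with depletion verified, on both.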